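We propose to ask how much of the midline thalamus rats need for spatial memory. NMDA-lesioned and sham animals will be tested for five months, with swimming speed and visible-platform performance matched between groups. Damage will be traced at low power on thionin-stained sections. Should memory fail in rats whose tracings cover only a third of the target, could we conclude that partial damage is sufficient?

Review. A motor or visual deficit is the familiar alternative, but your matching addresses it.

The claim depends on tissue outside the outline being intact, although the dye colours more than neurons. Wherever other cells occupy a damaged region, staining can be mistaken for survival.

Thionin, like cresyl violet, stains glia. With cresyl violet, low-power tracing can recover about half the neuron-free volume, and less after months, probably as gliosis recedes. I suspect thionin could do likewise, making an extensive lesion look partial. Published experience is mixed, so this needs a direct check.

Please stain adjacent sections for NeuN, trace the whole neuron-free zone including gliosis, and compare spared volume with shams. Measure an undamaged structure with both stains to exclude unequal shrinkage.

If you add imaging, a one-hour T2 scan at 7 T can separate successful infusions from failures and vehicle, once calibrated against your histology. Its bright region, then at its largest, can overstate damage about fivefold, so base the fraction destroyed on NeuN.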